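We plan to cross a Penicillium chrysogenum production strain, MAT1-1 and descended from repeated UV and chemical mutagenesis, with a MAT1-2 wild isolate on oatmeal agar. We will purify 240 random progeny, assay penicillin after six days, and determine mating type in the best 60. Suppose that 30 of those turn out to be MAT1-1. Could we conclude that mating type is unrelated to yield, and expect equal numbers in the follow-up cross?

Best answer: You would be comparing a selected group with a baseline that nobody has measured, in the offspring of a much-mutated parent. Strain improvement can leave translocations and harmful mutations behind. When these kill particular meiotic products, linked alleles become rare among the survivors before any assay begins.

Your unmeasured baseline is the MAT1-1 share of all 240. If it were a quarter, then 30 out of 60 would be a twofold enrichment, and you would have dismissed a real association. If it were three quarters, the same result would be a depletion. For your parents this is only a suspicion, and I can't give it a direction.

There is reason to check, though. In Trichoderma reesei, mutagenized RutC30 crossed with a CBS999.97 derivative yields only about 27% MAT1-2, probably through spore death. That type is enriched among high secretors while remaining a minority even there. Viable progeny of such a parent need not segregate 1:1, and the best producers don't reveal the overall ratio.

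Type all 240, and compare the best 60 with the remainder. Then calculate the whole-population fraction, p, with its binomial interval. For a repeat of this cross, expect to type k/p isolates to obtain k of the wanted type, and use the lower confidence limit for a cautious budget.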